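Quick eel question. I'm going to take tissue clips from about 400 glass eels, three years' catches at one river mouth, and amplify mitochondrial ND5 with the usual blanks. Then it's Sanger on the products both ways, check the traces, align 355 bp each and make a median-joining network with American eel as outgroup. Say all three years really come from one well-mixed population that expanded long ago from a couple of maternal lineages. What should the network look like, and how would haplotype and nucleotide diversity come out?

Your network will only be as real as its base calls, so start with what Sanger sees: the majority base across a huge pool of amplified molecules. You might worry that haplotypes found in just one fish are errors, since those would also make one-step spokes. But a clip supplies thousands of mitochondrial templates, so any one polymerase mistake stays a tiny minority, and reading both strands catches most miscalls. You'll have about 142,000 bases, so dozens of false singletons would take a few surviving errors per 10,000 bases. With checked traces, I'd expect a handful at most. Real singletons should also be mostly synonymous third-position transitions, whereas errors would ignore the reading frame.

A nuclear copy of ND5 could mimic a second lineage, but mitochondrial templates vastly outnumber it, and it would tend to show up as double peaks, stops or frameshifts. That is unlikely to shape your network.

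Without an expansion, a long-stable population would give a more straggling network, with longer internal branches and a smaller share of rare variants. If the years were distinct, haplotype frequencies would differ among them.

Under your scenario, expect two linked starbursts, each with a common central haplotype surrounded by many rare ones, mostly singletons one or two steps away. All three years should share the hubs in similar proportions, with between-year FST near zero. A few loops from repeat mutations are normal, and American eel should sit apart on a longer branch, assuming yours are European eels. Haplotype diversity should be high, roughly 0.8 to 0.95, and nucleotide diversity low, roughly 0.004 to 0.01, depending on the expansion's age and the gap between hubs. Both should be similar each year, because in every catch most pairs of fish differ, but only at a few sites.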